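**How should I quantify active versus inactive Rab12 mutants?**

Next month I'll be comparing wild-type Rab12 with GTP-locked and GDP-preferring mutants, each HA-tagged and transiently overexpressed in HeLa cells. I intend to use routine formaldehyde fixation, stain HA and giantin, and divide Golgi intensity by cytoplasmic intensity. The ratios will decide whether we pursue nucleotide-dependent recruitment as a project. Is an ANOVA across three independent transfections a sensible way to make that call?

**Best answer**

An ANOVA on transfection means is reasonable, but those images could leave it little to detect. Wild-type HA-Rab12 already appears spread throughout routinely fixed HeLa cells. It shows a Golgi pattern when you let the cytosol out beforehand. Not every lab sees the same thing, so establish giantin overlap with your wild type first.

Prepare two coverslips per construct and fix one immediately. Rinse the other twice in acetate buffer (110 mM potassium acetate, 2 mM magnesium acetate, 20 mM HEPES, pH 7.2). **While it is still unfixed**, treat it on ice for 5 minutes with buffer plus 40 µg/mL digitonin, then wash and fix. Make sure a soluble GFP control empties.

Drop the cytoplasmic denominator for extracted cells, since you have washed it away. Measure HA within the giantin mask, subtract untransfected background, and use the directly fixed partners to check that expression is comparable.

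This measures retention through washing. If the mutants differ reproducibly, confirm the difference in living cells before committing to a recruitment project.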